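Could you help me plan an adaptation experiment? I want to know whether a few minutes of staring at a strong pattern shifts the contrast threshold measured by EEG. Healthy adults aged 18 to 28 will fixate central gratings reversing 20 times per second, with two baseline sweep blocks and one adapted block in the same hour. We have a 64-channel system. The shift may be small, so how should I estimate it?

Most people would first extract thresholds under the whole-head average and run a paired test. However, each difference inherits the error of both thresholds, and that reference makes them less repeatable within a session, so a small shift is easier to miss.

Once you have repaired bad channels, reference every block to the mean of O1, O2, Oz, POz and Iz. You will get higher z-scores and steadier thresholds. Including Oz, where the response is largest, costs it no z-score. Just don't average the five afterward, as they cancel completely.

At each step, average the one-second epochs, transform, and compute z = (amplitude at 20 Hz − noise mean)/noise standard deviation, using 13–18 and 22–27 Hz for noise. Per participant and condition, select the electrode with the best mean z in the higher-contrast half. Descending in contrast, mark the last nonsignificant step where at least three of the four before it exceed 2.33.

Use the two baselines to describe repeat error. Then subtract each person's mean baseline log threshold from their adapted log threshold, and report the average shift with its confidence interval.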